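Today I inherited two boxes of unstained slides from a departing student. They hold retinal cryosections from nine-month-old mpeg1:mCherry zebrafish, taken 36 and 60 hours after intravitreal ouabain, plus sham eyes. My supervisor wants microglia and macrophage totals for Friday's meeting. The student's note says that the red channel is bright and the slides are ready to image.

I must stain for L-plastin first and tally all positive cells with intact nuclei, even those with no red signal. Bright mCherry tells me nothing about the cells it misses. My shams should be almost fully labelled, but this early after ouabain many likely macrophages will be dark, so imaging red alone would flatten the rise. Because L-plastin marks leukocytes generally, I'll reserve slides from each time for Mpx and H&E. I'll call the totals microglia plus macrophages only if neutrophils are scarce and vacuolated cells containing debris predominate.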